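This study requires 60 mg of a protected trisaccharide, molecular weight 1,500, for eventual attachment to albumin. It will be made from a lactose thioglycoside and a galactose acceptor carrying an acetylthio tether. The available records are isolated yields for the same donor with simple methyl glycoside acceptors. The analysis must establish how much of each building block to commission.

Historical yields will not be carried over, because promoter added to the combined partners may attack the tether's thioester and give almost nothing. Estimates will assume preactivation: donor alone receives AgOTf (3 equivalents) and p-toluenesulfenyl chloride (1.0) at −78 °C, and acceptor (0.9) follows only after TLC shows donor consumption.

Required acceptor equals target mass divided by the product of molecular weight and fractional yield. A provisional 50% gives 80 µmol of acceptor and 89 µmol of donor. Because precedent is sparse, an isolated pilot yield, with mass and thioester confirmed, will replace that figure.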